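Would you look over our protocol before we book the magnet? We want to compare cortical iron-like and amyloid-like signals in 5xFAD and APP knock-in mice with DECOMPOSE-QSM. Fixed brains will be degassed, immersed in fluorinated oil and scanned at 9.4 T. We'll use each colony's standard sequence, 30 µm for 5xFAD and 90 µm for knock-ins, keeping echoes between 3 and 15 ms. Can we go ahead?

Noisy late echoes are the familiar hazard, but your 15 ms cutoff deals with them.

The detail I'd stop at is that the two groups will be viewed with unequal sharpness. Methods that pull a mixture apart depend on the local patterns its ingredients produce. Blur those patterns, and the reported composition can change although the mixture hasn't.

For you, those patterns are the fields around small, predominantly diamagnetic plaques. At 90 µm most plaques fill only part of a voxel and their fields are coarsely captured, which probably accounts for the distortion. Your knock-ins would be shifted towards an iron-rich, amyloid-poor profile that you'd attribute to genotype.

Please don't book yet. In such tissue the coarser setting increases mean paramagnetic susceptibility while reducing diamagnetic magnitude, so you can't treat it as an even loss of sensitivity. Acquire both lines near 30 µm. If the knock-ins must stay at 90 µm, crop the 5xFAD k-space to match at a fixed field of view. Then redo unwrapping, background removal, per-echo inversion and decomposition with the same physical kernel sizes, since shrinking the finished maps would leave the mismatch in place.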